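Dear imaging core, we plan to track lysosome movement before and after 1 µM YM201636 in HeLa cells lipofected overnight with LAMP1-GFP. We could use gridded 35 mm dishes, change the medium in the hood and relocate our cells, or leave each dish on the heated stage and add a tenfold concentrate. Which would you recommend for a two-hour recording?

The options differ in how much of the previous mixture your drug will encounter. Whenever additions share a vessel, an incompatibility between them can reduce the effective dose. Adding on the stage retains all the old medium, and even a change retains a little.

That matters because YM201636 has been observed to precipitate readily with transfection reagents, though the cause is unknown. You could underestimate its effect on movement while being reassured by vacuoles, which can develop at doses as low as 100 nM.

Please use the gridded dishes, but go beyond a single change. After the baseline, wash at least three times with about 2 mL of warm complete medium, then add drug made up in fresh medium. Handle transfected vehicle dishes identically. While relocating your cells, check for particles that the vehicle dishes lack, and if there are any, repeat with more washes before trying more drug.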